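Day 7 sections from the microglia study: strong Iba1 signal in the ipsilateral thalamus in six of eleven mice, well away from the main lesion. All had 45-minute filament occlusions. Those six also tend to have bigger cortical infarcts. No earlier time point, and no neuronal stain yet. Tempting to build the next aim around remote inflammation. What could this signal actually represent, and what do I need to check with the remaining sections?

The likeliest explanation is secondary thalamic degeneration: cortical infarction damages thalamocortical axons and removes their targets, and microglia respond in the connected nuclei. That fits day 7 and the larger cortical lesions. A close second is direct ischaemia. Many C57BL/6 mice have poor posterior communicating arteries, so their posterior cerebral artery depends on carotid flow, and closing the common carotid or using a long filament coating can cut it off. Those mice can have bigger infarcts too, so the correlation doesn't separate the two.

I'd check the following in all eleven, blinded, against the contralateral side and any shams:

- Start with Nissl and NeuN alongside Iba1. A sharply bordered patch of neuronal loss packed with round cells suggests infarction. Preserved architecture with activated microglia among surviving neurons favours secondary degeneration, where cell loss can still be slight at day 7.
- Map the signal onto an atlas. Secondary change should follow the nuclei connected to the damaged cortex, typically VPM, VPL and Po for somatosensory cortex. Damage crossing nuclear boundaries suggests a vascular cause.
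- Inspect the ipsilateral hippocampus and midbrain. Hippocampal neuronal loss in the same six would point strongly to posterior circulation involvement. Nigral changes alone are less helpful, since they can follow striatal injury.
- Add Fluoro-Jade C for degenerating neurons, and GFAP, CD68 and mouse IgG if sections allow. A glial rim around a leaky, macrophage-filled centre supports infarction. Iba1 alone can't distinguish microglia from infiltrating macrophages.
- Run a no-primary control, since injured tissue autofluoresces.

I'd hold off on the aim until you have an early time point, because selective ischaemic neuronal death can mimic secondary degeneration at day 7. A small cohort with MRI or histology at 24 hours should show whether the thalamus is injured from the outset. If it is, try keeping the common carotid open, with a coating of about 1.5 mm and a temporary pterygopalatine tie to limit collateral flow. This doesn't help in every lab, so recheck posterior sections with your 45-minute occlusion.

If you pursue the aim, distal MCAO or cortical photothrombosis spares the thalamic blood supply and gives a cleaner test. Remote thalamic inflammation is already well described, so the aim should ask whether it drives neuronal loss or affects recovery.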